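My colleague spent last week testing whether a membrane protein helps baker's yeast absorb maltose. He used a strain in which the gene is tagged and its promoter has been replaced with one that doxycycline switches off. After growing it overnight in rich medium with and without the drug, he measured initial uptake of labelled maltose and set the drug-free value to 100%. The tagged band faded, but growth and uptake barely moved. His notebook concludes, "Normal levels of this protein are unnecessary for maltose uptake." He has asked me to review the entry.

The conclusion does not follow yet, because neither culture has been shown to be normal. A replacement promoter may supply too little protein even when switched on, and a tag may weaken what is made. Setting that culture to 100% erases any such loss. Good growth offers little reassurance, since rich medium can conceal poor transport.

He should repeat the assay with the unmodified parent beside his strain, each with and without doxycycline, at the same growth phase and on the same carbon source. Rates should stay in absolute units, such as picomoles per minute per million cells.

The first number to inspect is B, his strain's drug-free rate divided by the parent's. Next comes W, his strain's treated rate divided by its drug-free rate. If doxycycline leaves the parent unchanged, B × W gives the share of normal uptake remaining. Each needs a confidence interval.

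A B close to one would validate his original comparison. A low B would mean that he compared two defective cultures, and he should follow up with independent transformants, a tag-only strain and a deletion.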